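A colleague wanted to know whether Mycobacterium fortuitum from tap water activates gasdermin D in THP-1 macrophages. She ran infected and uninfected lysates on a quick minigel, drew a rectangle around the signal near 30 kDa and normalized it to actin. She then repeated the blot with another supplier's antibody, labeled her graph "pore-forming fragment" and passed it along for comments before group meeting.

The label is premature. Her rectangle could enclose two gasdermin D species, because these cells can produce a doublet after mycobacterial infection. Both can bind both antibodies, yet on the sparse evidence available only the upper corresponds to the pore-forming fragment. Equal bands would make her value twice what it should be.

She should rerun the samples farther on a 12% gel, alongside THP-1 cells primed with LPS (100 ng/mL, four hours) and stimulated with nigericin (20 µM, 30 minutes). Using a brief exposure, she should calculate band/actin solely for the species aligned with that control, leaving any other unassigned.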